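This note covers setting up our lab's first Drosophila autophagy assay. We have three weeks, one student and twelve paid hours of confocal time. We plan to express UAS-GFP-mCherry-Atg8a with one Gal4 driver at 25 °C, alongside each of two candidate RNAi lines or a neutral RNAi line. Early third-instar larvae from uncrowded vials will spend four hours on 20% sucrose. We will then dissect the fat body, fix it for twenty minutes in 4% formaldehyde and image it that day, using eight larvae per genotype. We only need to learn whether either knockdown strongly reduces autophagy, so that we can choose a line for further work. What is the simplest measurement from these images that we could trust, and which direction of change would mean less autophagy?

The tempting measurement is the share of puncta that are red only, since acid quenches GFP in autolysosomes. That depends on the quenching surviving preparation. Fixation collapses pH gradients, so any GFP that was quenched but not yet degraded could shine again in neutral buffer. Healthy autolysosomes might then look yellow and mimic a block. Imaging the same day does not prevent this, whereas mCherry should be visible either way.

Other worries are mostly covered. The neutral RNAi line balances competition for Gal4, and uncrowded early third instars should have little developmental autophagy. Four hours on sucrose is a strong stimulus, and eight larvae per genotype should reveal a large effect.

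Could mCherry alone mislead? An early block should remove most puncta, although a few reporter aggregates may remain. A fusion block should replace large, bright autolysosomes with small autophagosomes, so a simple count might not fall. Failed degradation could even enlarge the puncta. Punctate area is therefore a reasonable screen, but only a decrease is straightforward to interpret.

The measurement to use is the fraction of cytoplasmic area occupied by bright mCherry puncta, with a marked decrease from the neutral control meaning less autophagy. It should come from single sections at comparable depth, with identical unsaturated settings and one threshold applied blind, averaged to one value per larva. The control should show abundant puncta, and a strong early block should leave mostly diffuse signal. Confidence is high for detecting that outcome, but lower for late blocks.

Two precautions are worthwhile. A few fed control larvae in the first session will confirm that the measurement detects induction. If a knockdown leaves the area unchanged or increased, a few freshly dissected, unfixed samples should be compared with live controls before that line is rejected, because persistent GFP in living tissue would support a late block.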